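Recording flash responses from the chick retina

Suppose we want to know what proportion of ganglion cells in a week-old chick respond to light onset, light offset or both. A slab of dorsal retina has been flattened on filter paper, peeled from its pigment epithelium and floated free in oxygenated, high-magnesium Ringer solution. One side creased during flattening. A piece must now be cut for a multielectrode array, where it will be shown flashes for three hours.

Cut a rounded piece, about 2–3 mm across, from tissue that has never folded. Go smaller if necessary to exclude the crease. Remove every corner before transfer, and sketch the orientation instead of notching the edge.

A square would cover more electrodes, but in chick retina corners tend to start spreading depression, even in high magnesium. This wave of depolarisation travels a few millimetres per minute and can silence the whole piece. The advice rests on practical experience, so watch for a milky front and confirm that repeated flashes give stable responses.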